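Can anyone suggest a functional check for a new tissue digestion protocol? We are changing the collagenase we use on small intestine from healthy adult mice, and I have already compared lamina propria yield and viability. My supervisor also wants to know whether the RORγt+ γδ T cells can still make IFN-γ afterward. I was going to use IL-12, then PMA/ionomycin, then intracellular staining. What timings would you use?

Swap the IL-12 for IL-23. In these cells IL-12 reveals fewer IFN-γ producers, chiefly by missing those that also make IL-17A, so a good digest could look poor. Unprimed cells give almost nothing.

Incubate cells from each digest with 40 ng/mL mouse IL-23 for 3 hours at 37°C. Only then add monensin (GolgiStop, 1 µL/mL), along with 50 ng/mL PMA and 750 ng/mL ionomycin. Stain for both cytokines 3.5 hours later, and subtract a monensin-only control. Data comparing the two priming cytokines are sparse, so try 20 ng/mL IL-12 alongside.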